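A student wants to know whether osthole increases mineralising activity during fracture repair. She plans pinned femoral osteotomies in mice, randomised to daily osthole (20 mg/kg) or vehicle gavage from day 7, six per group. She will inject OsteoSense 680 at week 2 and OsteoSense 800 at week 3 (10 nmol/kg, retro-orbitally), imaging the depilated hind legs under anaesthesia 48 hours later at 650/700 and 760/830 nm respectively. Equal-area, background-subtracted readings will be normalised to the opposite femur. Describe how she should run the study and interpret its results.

OsteoSense probes are fluorescent bisphosphonates that bind accessible hydroxyapatite, which is abundant in mineralising callus. Their separate spectra allow two readings per mouse. Overlying tissue could distort the signal, but near-infrared light crosses a few millimetres of depilated thigh adequately, with little autofluorescence. Both groups undergo the same surgery, and background subtraction and contralateral normalisation reduce remaining variation, so tissue is unlikely to create or hide a substantial difference.

She should proceed as planned, keeping positioning and exposure constant, analysing blind and comparing groups within each channel. Higher fractured-to-intact ratios with osthole would indicate increased mineralising activity at that time. Similar ratios would mean no detectable increase with six mice per group.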